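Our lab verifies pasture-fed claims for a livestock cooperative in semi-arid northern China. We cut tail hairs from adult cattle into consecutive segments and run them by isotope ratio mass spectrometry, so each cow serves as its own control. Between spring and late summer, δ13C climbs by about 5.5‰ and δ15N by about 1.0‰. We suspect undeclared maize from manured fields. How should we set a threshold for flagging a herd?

Your threshold has to move with C4 intake. Comparing a cow with herself removes stable individual differences, but the pasture still changes. Wild C4 herbs flourish in summer, and in your region their δ15N can exceed that of adjacent C3 herbs by about 2.3‰, or roughly 1–5‰ by species. Hair records this just as bone does, so a fixed cutoff could flag honest herders.

1. Clip both plant types at the same unmanured locations. Weight the species by how much cattle eat, and call the C4 minus C3 nitrogen isotope difference D. Use 2.3‰ until results arrive.
2. Assign segments to seasons, allowing for hair growth and the lag after a diet change. Convert each δ13C to a C4 fraction, f, by interpolating between C3 and C4 plant values adjusted for the diet-to-hair shift.
3. If nitrogen concentrations differ between the plant types, convert f to fN4/(fN4 + (1 − f)N3), where N4 and N3 are those concentrations.
4. For each cow, calculate excess = (summer δ15N − spring δ15N) − D × (summer f − spring f). With endmembers 14‰ apart, your carbon shift means about 0.39 more C4. Pasture then predicts 0.9‰, nearly all of your rise.
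5. Build a herd interval by resampling whole cows and varying D and the diet estimates. Try D across 1–5‰, plus zero and negative values.
6. Follow up herds whose excess stays clearly positive over locally plausible values. Ask about drought, dung-rich resting grounds, lactation and weight loss as well as feed.

Support for this offset varies between studies, and pasture dominated by perennial C4 grasses may behave differently. Before flagging anyone, check the slope of δ15N against f in wild grazers or cattle known to be unsupplemented.

On the provisional figures, grazing is enough to explain your hair profiles. They cannot exclude maize, so consult feed records too.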